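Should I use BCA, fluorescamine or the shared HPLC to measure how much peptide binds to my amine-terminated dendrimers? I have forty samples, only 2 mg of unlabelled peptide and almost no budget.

Use the HPLC. Fluorescamine reacts with the dendrimer's primary amines, and amine-terminated dendrimers such as PAMAM interfere with BCA's copper chemistry, so even slight contamination could distort either assay.

Separate free peptide with centrifugal filters that retain the dendrimer but comfortably pass the peptide, then calculate binding by difference. Injecting the whole mixture won't work because the complex will probably dissociate. Forty 200 µL samples at 100 µg/mL use 0.8 mg, leaving enough for standards and repeats.

Start with C18, 20 µL injections, detection at 214 nm and a 5 to 60% acetonitrile gradient with 0.1% TFA. At 15 minutes per cycle, everything fits into one overnight booking, including standards from 2 to 100 µg/mL. Before leaving it running, check that a blank after the top standard is clean, since peptide can stay in the system and inflate the next injection.

First, filter peptide alone at low and high concentrations, since membrane losses look exactly like binding. Aim for at least 90% recovery, and filter dendrimer alone to check for leakage. Use low-binding tubes and collect only about a quarter of each sample to limit disturbance of the equilibrium.

If filters cost too much or recovery is poor, try equilibrium dialysis with tubing you already have. If you can't get HPLC time, fluorescamine is the more sensitive fallback, provided your peptide has a free amine and the dendrimer-only filtrate reads blank.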